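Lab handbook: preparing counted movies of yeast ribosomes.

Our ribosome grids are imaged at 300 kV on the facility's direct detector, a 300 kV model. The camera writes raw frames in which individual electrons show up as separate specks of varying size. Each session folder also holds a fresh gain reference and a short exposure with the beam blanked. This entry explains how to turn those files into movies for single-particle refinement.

Use ordinary centroid counting for these sessions.

1. Confirm the voltage in the session log. When a sensor of this kind is operated at 120–200 kV, more electrons leave wide patches of weak charge, probably by backscattering, and the centroid of such a patch misses the entry point. Those events are better recorded by sharing one count equally among their pixels. Our sessions run at the sensor's design voltage, where wide events are a small minority and a separate rule brings little benefit.

2. Apply the gain reference. Differences in pixel sensitivity would otherwise bias both the detection of electrons and their calculated positions.

3. Set the threshold above the noise seen in the blanked exposure. Too low a value counts noise as electrons, while too high a value loses real ones.

4. Join connected pixels above the threshold into events, and check that the events are well separated. Two electrons whose specks touch will be counted as one.

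5. Calculate each position as x = Σ(I × x)/ΣI, and likewise for y, where I is pixel intensity and the sums run over the event. For compact events, the division of charge between neighbours gives a good sub-pixel estimate.

6. Add one count at that position, whatever the event's brightness. Deposited energy varies randomly and says nothing useful about the specimen. Do not spread all events across their footprints, because at this voltage that blurs electrons that were already well located.

7. Sum the counted frames into dose fractions short enough to follow specimen movement. Then continue with motion correction, contrast transfer function estimation and particle picking as usual.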